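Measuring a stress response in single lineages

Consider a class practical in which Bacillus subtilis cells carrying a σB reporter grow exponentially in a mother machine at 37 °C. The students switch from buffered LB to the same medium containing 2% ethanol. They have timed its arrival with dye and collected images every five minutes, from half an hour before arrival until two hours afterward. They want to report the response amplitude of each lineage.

Locate the early peak in the mean trace, average each lineage's two or three frames around it, and subtract that lineage's pre-stress baseline. Check that the mean falls afterward, confirming that the peak was captured.

Scoring must be postponed for hours when the inducer is mycophenolic acid, whose sustained response takes about 190 minutes to reach half its maximum. These cells received 2% ethanol, which produces a prompt, transient response. The usual early measurement is therefore correct, and a reading taken hours later would miss the peak.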